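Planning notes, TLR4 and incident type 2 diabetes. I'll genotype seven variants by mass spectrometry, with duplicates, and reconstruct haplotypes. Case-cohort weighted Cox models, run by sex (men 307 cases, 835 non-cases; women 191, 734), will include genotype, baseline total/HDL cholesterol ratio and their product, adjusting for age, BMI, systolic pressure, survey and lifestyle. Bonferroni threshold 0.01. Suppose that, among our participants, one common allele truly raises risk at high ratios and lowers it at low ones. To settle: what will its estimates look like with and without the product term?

Without the product term, your model has to summarise the allele with one hazard ratio across all cholesterol ratios, so harm at high values and protection at low values offset each other. With the term, the allele's log hazard ratio becomes the genotype coefficient plus the product coefficient times the ratio, which lets it change sign.

If you reached a wrong conclusion despite perfectly concordant duplicates, I would look first at the split by sex. Stratifying doesn't bias the interaction estimate within either sex, but it invites reading significance in men and its absence in women as a sex difference. With 191 cases against 307, the women's standard error would be roughly a quarter larger from case numbers alone, and larger still if their ratios vary less. That could easily put the same true effect on opposite sides of 0.01, so any claim of sex specificity needs a direct comparison of the two coefficients. Here, however, the crossover is real by assumption and you are comparing two models in the same people. Splitting costs precision without changing the expected pattern.

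Without the product term, then, expect a hazard ratio near 1 that is probably nonsignificant. Cancellation needn't be exact, and the estimate may lean above 1 because cases cluster at high ratios, depending on where the crossover lies. With the term, expect a positive product coefficient, meaning an interaction hazard ratio above 1, and fitted allele hazard ratios below 1 at low ratios and above 1 at high ones, although clearing 0.01 depends on effect size. If the ratio is uncentred, the genotype coefficient will be negative because it describes an extrapolated ratio of zero. Centre it near the mean and that coefficient describes a typical participant, for whom it will probably be close to zero.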